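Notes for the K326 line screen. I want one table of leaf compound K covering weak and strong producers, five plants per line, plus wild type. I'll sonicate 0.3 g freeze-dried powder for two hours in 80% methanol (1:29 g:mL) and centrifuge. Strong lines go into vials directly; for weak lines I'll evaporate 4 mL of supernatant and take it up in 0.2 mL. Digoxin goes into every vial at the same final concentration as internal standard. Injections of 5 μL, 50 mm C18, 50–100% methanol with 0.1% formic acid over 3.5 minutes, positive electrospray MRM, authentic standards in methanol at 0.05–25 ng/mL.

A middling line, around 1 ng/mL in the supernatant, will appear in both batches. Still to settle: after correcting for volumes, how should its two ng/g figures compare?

Following compound K from the leaf, I get 0.3 g in 8.7 mL, so 1 ng/mL means 29 ng/g. Both routes share the extraction, so anything left in the pellet or formed from other ginsenosides during sonication cancels. Twentyfold concentration gives a nominal 20 ng/mL, still within the calibration range.

Compound K should survive gentle evaporation, but so does nearly everything else. If roughly a third of the leaf dissolves, 4 mL leaves about 45 mg of sugars, alkaloids, phenolics and lipids to take up in 0.2 mL. Some compound K could stay in undissolved gum, particularly with a watery solvent. Digoxin added to the vial cannot report that loss, though thorough dissolution in strong methanol should limit it.

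My larger worry is the electrospray source. Each concentrated injection carries roughly 1 mg of solids, against 0.06 mg directly, onto a short column with a fast gradient. Salts and sugars will leave early, but compound K elutes late, among leaf lipids. MRM filters those from the signal without stopping them competing for ionisation. At this load, suppression of twofold or more is plausible, and standards in methanol won't reveal it.

Could digoxin correct that? It would have to be suppressed equally, yet it elutes much earlier, among different compounds. Heavier suppression of digoxin could even inflate the calculated result.

So I would not expect the two figures to agree. The concentrated aliquot will probably give much less than twenty times the peak area and a lower ng/g, although the size and even the direction after digoxin correction need measuring. Before combining the lines, I would spike wild-type extract at both strengths, and before and after evaporation, checking both raw peak areas. I would then calibrate each route with spiked wild-type extract processed identically, adding solid-phase cleanup if suppression is severe, and merge the table only once the middling line agrees.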